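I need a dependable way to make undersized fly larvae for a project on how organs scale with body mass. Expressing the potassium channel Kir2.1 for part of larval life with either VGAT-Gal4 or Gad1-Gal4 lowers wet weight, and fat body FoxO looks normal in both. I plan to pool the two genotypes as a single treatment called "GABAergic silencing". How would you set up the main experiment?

Keep the genotypes apart, because you may be silencing two separate growth circuits. The standard lines have different larval patterns that include GABA-negative cells, and VGAT-Gal4, unlike Gad1-Gal4, drives in insulin-producing cells. Normal FoxO does not rule those out. Add an Ilp2-Gal4 silencing group, plus a VGAT-Gal4 group carrying Ilp2-LexA and LexAop-Gal80. That combination needs validating, so check that the channel disappears from Ilp2-positive cells. Weigh each sex against matched controls. Any rescue suggests that those cells contribute. Name each treatment after its driver.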